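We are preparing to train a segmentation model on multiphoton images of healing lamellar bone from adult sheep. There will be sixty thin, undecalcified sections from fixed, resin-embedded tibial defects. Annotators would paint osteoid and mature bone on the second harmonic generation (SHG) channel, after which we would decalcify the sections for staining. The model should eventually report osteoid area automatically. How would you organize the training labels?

Hold off on decalcifying, because you need the mineral to check those labels. Deep osteoid contains few fibrils but can appear more intense than mature bone, and it continues the SHG signal for something like 8 µm outside the mineral. Annotators could swap the classes or draw bone too wide, and the model would learn their errors.

Start with a handful of sections. Acquire unsaturated SHG images, followed by backscattered electron images of the identical fields. Serial sections differ too much in structure to supply pixel labels.

Register each pair on features within the tissue. If you need landmarks, X-ray fluorescence shows marrow by its iron and mineralized bone by its zinc. Avoid matching silhouettes, since osteoid does not appear in high-energy backscatter.

Next, inspect the overlays for SHG outside the mineral. Subtract background and divide osteoid intensity by bone intensity at matched lamellar orientation, omitting the band of about 10 µm where mineral climbs. A ratio above one tells annotators to expect brighter osteoid. At one or below, they should have no such expectation, though the boundary may still be displaced.

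Your osteoid class also needs a definition. Under rotating crossed polarizers, deep osteoid has birefringent bands that run into the bone lamellae, while superficial osteoid has no birefringence. Specify whether the reported area includes both layers.

Let the overlays decide the rest. Where SHG and mineral stop together on surfaces free of unmineralized collagen, annotators can trace the SHG edge as the bone edge. If SHG runs farther, begin with labels drawn from registered mineral maps, including those for your test set, and inspect their alignment before training. In that case, map every section you intend to annotate before it goes into decalcifying solution.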